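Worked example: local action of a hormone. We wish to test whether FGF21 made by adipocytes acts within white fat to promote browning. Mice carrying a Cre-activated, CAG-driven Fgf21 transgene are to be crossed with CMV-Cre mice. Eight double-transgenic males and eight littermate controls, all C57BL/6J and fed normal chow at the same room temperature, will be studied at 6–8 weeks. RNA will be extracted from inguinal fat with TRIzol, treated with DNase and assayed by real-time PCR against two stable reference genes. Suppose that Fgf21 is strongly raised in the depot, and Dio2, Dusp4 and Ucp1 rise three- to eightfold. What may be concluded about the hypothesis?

First ask where the transgene is switched on. CMV-Cre recombines in essentially all tissues from early development, and the CAG promoter is also broadly active. These mice will therefore make FGF21 in liver, muscle and many other organs as well as fat. Because FGF21 is secreted and circulates readily, its blood concentration should be far above normal.

Next ask whether circulating hormone could produce the same result. It could. FGF21 arriving in blood acts on adipocytes through FGFR1 and β-Klotho, inducing ERK targets such as Dusp4. It also acts on the brain to increase sympathetic drive to fat, which raises Dio2 and Ucp1. High Fgf21 RNA in the depot shows that the transgene is expressed there, but cannot tell us which source caused the response. Littermate controls do not help, since they lack both sources.

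Testing local action requires a local source. Adiponectin-Cre would confine expression to adipocytes, although their FGF21 could still spill into blood. A stronger design is to inject a low dose of adipocyte-targeted Cre vector into one inguinal pad of transgene carriers and control vector into the other, checking plasma FGF21 and liver expression. Both pads share the circulation, so greater browning on the Cre side would support local action.

The proposed cross shows that body-wide FGF21 overexpression induces browning-associated genes in inguinal fat. It does not establish that adipocyte-derived FGF21 acts locally.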